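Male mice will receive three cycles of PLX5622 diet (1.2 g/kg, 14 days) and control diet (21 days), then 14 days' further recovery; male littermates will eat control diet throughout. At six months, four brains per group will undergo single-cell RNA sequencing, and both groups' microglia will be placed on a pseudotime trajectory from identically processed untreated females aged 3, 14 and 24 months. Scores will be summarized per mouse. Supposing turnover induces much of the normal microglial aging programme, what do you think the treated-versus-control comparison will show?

Microglia from treated mice should lie further towards the aged end of the trajectory, giving higher per-mouse pseudotime scores than their littermates. Controls should sit nearer the young reference, with treated mice shifted towards the 14- and 24-month profiles.

The trajectory orders cells by expression changes that accompany aging, so inducing much of that programme should move cells along it. The female reference deserves a thought, because microglial aging differs somewhat between the sexes. However, both compared groups are male, so any sex offset is shared. To erase or reverse the difference, male and female aging would have to involve largely different or opposing changes, whereas their core programmes overlap substantially. The reference therefore serves for ranking the groups, even though it does not assign males an exact age.

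The last dose ends five weeks before sampling, allowing the acute repopulation response largely to subside. Summarizing per mouse correctly treats the four animals in each group as replicates, and a broad aging shift should be apparent in those scores.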